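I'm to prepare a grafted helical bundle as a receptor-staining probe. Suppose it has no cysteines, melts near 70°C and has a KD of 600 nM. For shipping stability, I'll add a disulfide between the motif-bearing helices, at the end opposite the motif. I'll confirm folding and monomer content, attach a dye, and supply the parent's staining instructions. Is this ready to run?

Mispairing with existing cysteines is the usual fear, but this protein has none.

What bothers me is that my checks all stop before the function I'm promising. A preliminary state can look excellent while the next step lags. Hydra given gadolinium forms extra fluid-engulfing cups without detectably more filled vesicles, for reasons nobody has settled.

Here, folding is the cup and productive binding is the vesicle. If the parent is less ready to bind than it looks, the variant could be far stronger, and the inherited instructions would misstate receptor occupancy.

The plan needs a binding step. A remote scaffold disulfide can improve a stable bundle's affinity over tenfold, surpassing motif-adjacent links, probably by moving the helices. With so little evidence, I must measure it. I'll add variants bridged at the graft junctions and from motif to third helix, and scout all of them with the parent from 5 nM to 50 µM. The instructions will use the chosen probe's own KD and allow for slower washout.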